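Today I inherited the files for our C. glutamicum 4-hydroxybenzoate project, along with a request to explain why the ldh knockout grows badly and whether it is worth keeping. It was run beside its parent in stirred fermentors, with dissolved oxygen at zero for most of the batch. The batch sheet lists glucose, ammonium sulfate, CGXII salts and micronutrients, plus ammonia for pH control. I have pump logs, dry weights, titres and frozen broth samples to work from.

The base is ammonia, and there is no urea on the batch sheet. That makes the pH pump the only nitrogen feed, and a knockout that stops making lactate will trigger it much less often. I cannot yet attribute the weak growth to lost NAD+ regeneration. With urea, a Δldh strain that otherwise manages about half the normal biomass can grow much like its parent.

I will begin with the freezer samples, measuring ammonium, amino acids and organic acids. I can check the pump logs against estimated nitrogen delivery, which in g/L is 14 × (lactate + acetate + 2 × succinate), using mol/L for each acid. Even if ammonium is left over, I will still try urea, because its CO2 might support the reductive route to succinate.

To decide whether the strain merits effort, I will divide titre by dry weight at a matched time. I also want a worthwhile absolute titre, so that I am not merely rewarding a lack of cells.

The decisive experiment has four replicated conditions: each strain in the current medium, and each with 5 g/L filter-sterilised urea added. Should I get only one knockout run, it will contain urea. I will lock stirring, airflow and volume, since a zero reading tells me little about oxygen delivery, and prime an acid line for the early hours.

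I am looking for near-parental growth and glucose uptake with better production. I must remeasure succinate and acetate, which could end up higher. If rescue succeeds, both strains go into fed-batch with urea, where titre, yield and volumetric productivity decide. I should expect the per-cell advantage to overstate that gain.

This approach rests on sparse evidence from another product, so I will also check several oxygen supplies. Before offering any mechanism, I will test equivalent ammonium and bicarbonate supplements separately.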